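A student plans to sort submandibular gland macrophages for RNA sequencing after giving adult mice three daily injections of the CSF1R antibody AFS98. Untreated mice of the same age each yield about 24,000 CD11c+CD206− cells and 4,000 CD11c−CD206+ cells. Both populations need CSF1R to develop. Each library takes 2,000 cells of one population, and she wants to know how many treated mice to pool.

Her evidence for CSF1R dependence concerns development, whereas three injections test what established cells need immediately. The subsets may therefore survive unequally.

Each mouse supplies a subset's baseline yield B multiplied by its own retained fraction r. Pooling n mice gives nBr cells, which must cover the requirement C times a safety factor S. Hence n = CS/(Br), rounded up. Both libraries must be filled, so the larger n governs.

For CD11c+ cells, r is small. For CD206+ cells, labs disagree for untested reasons: they can be relatively spared by 0.75–1.4 mg total intravenously, or markedly depleted by 3 mg intraperitoneally.

She should therefore budget for losing both. Assuming r = 0.1 and S = 1.5 gives yields of 2,400 and 400, requiring two and eight mice, so she reserves eight per replicate. If CD206+ retention were 0.8, that subset would need one mouse, and CD11c+ cells would set the pool at two.

Before finalizing numbers, she should pilot her regimen, estimating each r as treated divided by isotype cells per gland, and stain sections for IBA1 and CD163 to distinguish depletion from poor extraction.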